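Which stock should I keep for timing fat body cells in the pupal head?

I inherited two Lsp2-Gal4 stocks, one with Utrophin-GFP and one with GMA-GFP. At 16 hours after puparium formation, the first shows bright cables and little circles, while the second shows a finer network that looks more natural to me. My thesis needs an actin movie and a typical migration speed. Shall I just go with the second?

Get a third stock, LifeAct-GFP. Both of yours alter migration speed in these cells, while LifeAct-GFP makes no significant difference. Those cables and circles are characteristic Utrophin-GFP artefacts, but GMA-GFP affects movement without producing them. A natural appearance cannot vouch for it, and neither can other people having used it there.

That advice is specific to this tissue, stage and driver. To test your insertion, compare speeds of mCherry-labelled nuclei with and without LifeAct-GFP, counting each pupa once. If time runs out, state that your value describes LifeAct-expressing cells.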